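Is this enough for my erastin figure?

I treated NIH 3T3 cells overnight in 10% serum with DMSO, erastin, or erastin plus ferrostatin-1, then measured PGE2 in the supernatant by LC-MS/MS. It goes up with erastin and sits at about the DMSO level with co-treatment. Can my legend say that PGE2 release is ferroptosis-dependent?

Not yet. Ferrostatin-1 can depress the PGE2 output of healthy fibroblasts, so DMSO may be the wrong baseline for your third bar. Imagine that erastin doubles production while ferrostatin-1 halves it in any cell. Co-treatment would match DMSO with the doubling fully intact.

Repeat your three groups alongside ferrostatin-1 alone and cell-free medium, matching serum and timing and recording cell numbers and death. Check that the inhibitor-only values are quantifiable. Then test the erastin-by-ferrostatin interaction in a two-way ANOVA on log concentrations, reporting confidence intervals and absolute levels. You want co-treatment divided by inhibitor alone to be close to one and clearly below erastin divided by DMSO. If the ratios are alike, the question stays open.

The word "release" also requires erastin to exceed both DMSO and the cell-free wells. Serum supplies oxylipins, and levels can climb merely because dead cells no longer remove them.

For now, write: "PGE2 increased with erastin and remained at vehicle levels with ferrostatin-1 co-treatment. Suppression of basal production was not excluded."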